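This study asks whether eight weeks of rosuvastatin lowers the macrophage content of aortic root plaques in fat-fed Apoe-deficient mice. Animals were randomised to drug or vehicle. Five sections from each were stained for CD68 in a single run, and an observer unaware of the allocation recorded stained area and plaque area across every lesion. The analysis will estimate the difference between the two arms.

We will express stained area as a percentage of plaque area, average it within each mouse, and report the difference between arms with its 95% confidence interval.

Statin comparisons can mislead when macrophages are identified by Mac-2 (galectin-3), because it labels only a subset, and treatment can enlarge that subset's share enough to conceal a fall in the total. These sections were stained for CD68, which detects macrophages whether or not they carry galectin-3. The ordinary comparison therefore answers the question, and we will apply no adjustment.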